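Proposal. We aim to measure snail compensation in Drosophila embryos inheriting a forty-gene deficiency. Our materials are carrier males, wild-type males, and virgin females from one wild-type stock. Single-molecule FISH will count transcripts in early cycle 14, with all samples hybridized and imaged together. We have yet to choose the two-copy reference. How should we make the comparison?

Review. Staining variation between batches would be most readers' concern, but joint processing answers it. I paused instead at the deficiency's breadth, since a change that disturbs several functions invites us to credit just one. A mother carrying such a chromosome can raise her embryos' snail expression, probably by making different eggs, so that partial compensation appears complete.

That requires a carrier mother, and this project has none. The deficiency arrives in sperm, and every egg comes from the same female stock.

Ordinary wild-type embryos are therefore the right reference. Divide the females between the two kinds of male, identify one-copy offspring by their transcription sites, and divide their mean count by the wild-type mean. From that ratio, R, report the fraction recovered as 2R − 1.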